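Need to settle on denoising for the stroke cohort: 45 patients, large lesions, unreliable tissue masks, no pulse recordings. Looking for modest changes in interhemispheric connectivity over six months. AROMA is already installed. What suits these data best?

I'd use ICA with FIX trained on your own patients. AROMA relies on standard-space masks and fixed rules, which large lesions can upset, while FIX can learn your cohort's artefacts, including pulsation, without recordings. Your tissue masks make aCompCor a poor choice.

Run MELODIC on each scan in native space, with a 100-second high-pass filter. Hand-label runs from about 20 patients, spanning both visits and the range of lesions and motion, ideally with two raters blind to visit. Keep ambiguous components, since surviving networks can look one-sided or delayed. Choose the threshold by leave-one-out testing, starting around 20 and favouring signal retention, then apply non-aggressive cleanup with 24 motion parameters.

FIX also uses some tissue features, so review its labels in the most damaged brains. If it struggles, hand-labelling everything is feasible at this size. If time is short, use AROMA and correct its labels by eye.

Mask lesions during registration and exclude the same damaged voxels from parcels at both visits. Include mean framewise displacement in your model, since patients may move less as they recover, and keep global signal regression as a sensitivity analysis.

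Do map haemodynamic lag at each visit, too. Delays of a few seconds weaken interhemispheric correlations, so recovering perfusion can masquerade as the change you're looking for.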